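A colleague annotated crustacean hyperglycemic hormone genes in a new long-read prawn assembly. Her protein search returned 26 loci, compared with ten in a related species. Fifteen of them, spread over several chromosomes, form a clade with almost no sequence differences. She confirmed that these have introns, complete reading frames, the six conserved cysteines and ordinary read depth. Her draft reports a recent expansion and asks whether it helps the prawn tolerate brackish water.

The count is premature, because she has not established what was copied. A large integrated DNA virus can carry a host-like hormone gene, which is then annotated once per insertion. Such a gene can pass all her checks, including depth, since every copy really exists.

She should compare the fifteen loci with known endogenous viruses and repeats, and align their flanks. If similarity runs through neighboring genes, she should build a consensus from genomic BLASTN matches and extend it to both termini, allowing for hundreds of kilobases. Protein and profile searches for viral polymerase, capsid and envelope genes will help identify it.

The key comparison comes from mapping that consensus back. Total nonoverlapping matched length divided by consensus length estimates its copy number, which should approximate half the number of element-host junctions. A value near fifteen would be suggestive, but each gene must be located inside the element. Confirmed viral copies should be reported separately, and ambiguous fragments left unresolved. The related species needs the same screen before she claims any expansion.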